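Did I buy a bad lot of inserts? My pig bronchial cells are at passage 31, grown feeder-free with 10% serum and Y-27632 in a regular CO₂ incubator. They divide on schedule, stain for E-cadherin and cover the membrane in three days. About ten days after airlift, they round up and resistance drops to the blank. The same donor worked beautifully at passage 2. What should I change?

**Accepted answer:** Blaming the inserts would probably cost you another batch. Pig airway cells expanded that long in room-air oxygen usually collapse after airlift, however good the flasks look. Changing oxygen during differentiation won't rescue them.

Start a fresh isolate and do all its expansion at 2% O₂. Then differentiate in your regular incubator without withdrawing Y-27632. The evidence comes from just one lab, so confirm that your new cells stay attached and hold their resistance for at least three weeks at the passage you need.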